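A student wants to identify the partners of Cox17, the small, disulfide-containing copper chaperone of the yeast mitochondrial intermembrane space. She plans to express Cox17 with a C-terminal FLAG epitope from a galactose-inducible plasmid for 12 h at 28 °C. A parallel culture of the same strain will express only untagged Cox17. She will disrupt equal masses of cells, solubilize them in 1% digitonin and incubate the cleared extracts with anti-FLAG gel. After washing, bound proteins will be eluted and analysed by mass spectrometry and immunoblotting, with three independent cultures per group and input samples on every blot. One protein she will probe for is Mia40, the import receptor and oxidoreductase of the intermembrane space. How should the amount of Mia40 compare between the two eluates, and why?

Mia40 should be clearly enriched in the Cox17-FLAG eluate and absent, or present only at background levels, in the untagged eluate. The inputs should contain similar amounts of it.

Cox17 is a direct substrate of Mia40. It crosses the outer membrane through the TOM complex in a reduced, unfolded state. Mia40 then binds an internal targeting segment in a hydrophobic cleft and forms a mixed disulfide with Cox17 through its CPC motif. Oxidation of the twin CX9C motif folds Cox17 and traps it in the intermembrane space. Although each encounter is transient, galactose induction supplies plenty of new substrate, so some Mia40 will be engaged at harvest. Digitonin gently releases the membrane-anchored Mia40 and generally preserves such complexes.

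Could a tag on a protein of only 69 residues prevent this? It would have to stop Cox17 from reaching or binding Mia40. FLAG adds just eight residues at the C terminus and leaves the internal targeting segment and cysteines intact, so that is unlikely. Any subtle effect on copper delivery would occur after the encounter with Mia40 and would not remove the enrichment.

Cox17 also binds Mia40 in the control culture, but without the epitope, the anti-FLAG gel cannot capture that complex. Any Mia40 in that eluate therefore measures nonspecific sticking to the gel.

Across the three replicates, she should see a stronger Mia40 band and higher Mia40 peptide intensities in the tagged samples. The recovered material will probably be only a small fraction of the input, as expected for an enzyme that releases its substrate after folding it. On a reducing gel, Mia40 will run at its usual position, while on a nonreducing gel some may appear as a slower, disulfide-linked complex with Cox17-FLAG.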